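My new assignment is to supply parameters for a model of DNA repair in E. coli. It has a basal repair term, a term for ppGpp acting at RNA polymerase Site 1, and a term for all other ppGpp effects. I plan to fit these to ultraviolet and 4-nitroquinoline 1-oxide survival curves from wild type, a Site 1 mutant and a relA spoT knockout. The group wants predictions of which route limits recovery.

First I need the right mutant: β′ K615A I619A D622A Q623A, with ω left alone. It is almost as damage-sensitive as the knockout. The usual allele is much milder, and whatever the reason for that, fitting it would shrink my Site 1 term and inflate the term for other effects. I won't accept a small site term from any allele without evidence that binding is gone. I'll request the four-residue strain, check that it approaches the knockout and adds no sensitivity in that background, and fit the Site 1 term to its curves.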